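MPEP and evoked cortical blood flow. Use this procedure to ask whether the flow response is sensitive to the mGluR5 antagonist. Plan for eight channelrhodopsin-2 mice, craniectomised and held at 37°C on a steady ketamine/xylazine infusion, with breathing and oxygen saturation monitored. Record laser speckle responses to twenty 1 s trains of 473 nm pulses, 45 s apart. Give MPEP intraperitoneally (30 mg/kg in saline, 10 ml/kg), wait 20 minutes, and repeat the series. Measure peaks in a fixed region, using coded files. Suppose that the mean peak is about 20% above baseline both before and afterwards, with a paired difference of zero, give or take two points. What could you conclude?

Each mouse serves as its own control, so the informative number is the paired difference. Taking the two points as a confidence interval, the response after MPEP lies within roughly a tenth of its original 20% size. That is precise enough to exclude a substantial reduction.

There is no vehicle group, so one might ask whether the injection or the saline, about 0.25 ml in a 25 g mouse, could itself depress the response. That would matter if the response had fallen, because the fall could then be wrongly credited to MPEP. Here there is no fall to explain. For an injection-related reduction to be hidden, MPEP would have to enhance the response by almost exactly the same amount, and nothing suggests such a coincidence. The missing vehicle group therefore does not change the reading.

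MPEP enters the brain readily, and 30 mg/kg is a high systemic dose. Recording runs from about 20 to 35 minutes after injection, when the drug should be active. Steady anaesthesia and temperature keep the two series comparable, and the fixed region and coded files protect the measurement from bias.

You could conclude that the peak light-evoked flow response is insensitive to MPEP at this dose under ketamine/xylazine, with any change limited to about two percentage points. This argues against a substantial requirement for mGluR5 in generating that peak.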